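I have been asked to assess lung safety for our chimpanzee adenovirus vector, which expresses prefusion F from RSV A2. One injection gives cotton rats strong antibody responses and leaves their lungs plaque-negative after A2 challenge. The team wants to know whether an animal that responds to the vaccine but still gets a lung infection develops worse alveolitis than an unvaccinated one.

The challenge strain matches a potent vaccine, so nearly every responder will probably be protected. Lowering the dose would mostly add infected nonresponders. Tenfold more A2 is unlikely to help and tends to inflame control lungs too.

I need a strain mismatch and marginal vaccination together. I will give the ordinary 10⁵ pfu of RSV B Wash 18537 seven weeks after vaccination and collect lungs five days later. For Ad26, the useful window is 2×10⁵ to 6×10⁵ viral particles, with cross-protection nearly complete from 10⁶. That window rests on one vaccine, so I will pilot our vector in twofold steps, seeking roughly three quarters seroconversion by binding or neutralizing assay. Group size will be the number of seropositive, infected animals needed divided by their pilot fraction, plus a margin.

I will compare seropositive infected, seronegative infected and seropositive protected animals separately with mock, prior-infection and formalin-inactivated vaccine controls, confirming that the last has significantly more alveolitis than the other two. Protective-dose groups stay in, because pathology can occur without culturable virus.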